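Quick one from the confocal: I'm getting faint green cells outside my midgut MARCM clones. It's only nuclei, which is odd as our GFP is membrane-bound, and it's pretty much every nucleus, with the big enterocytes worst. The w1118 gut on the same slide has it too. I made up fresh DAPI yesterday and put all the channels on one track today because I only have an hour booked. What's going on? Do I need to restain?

That's almost certainly DAPI bleeding into the green channel, and you don't need to restain. DAPI's emission extends into the GFP window, so on a single track it gets collected as green. The polyploid enterocytes have the most DNA and look worst, and the fresh DAPI is probably brighter than your old batch.

To confirm, turn off the 405 laser while viewing the w1118 gut. The green nuclei should vanish. Then put DAPI on its own track and scan sequentially, switching by line if your setup allows. To win back time, use bidirectional scanning or less averaging. If you must stay on one track, lower the 405 power and narrow the green window to about 505 to 540 nm, although some bleed-through will remain.

If the nuclei stay green with the 405 off, try an unexposed field, since UV can convert DAPI to a green-emitting form. In that case, find clones using GFP and capture green before DAPI.

Today's images are fine for locating clones with clear membrane outlines, but retake any you need for intensity measurements or figures.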